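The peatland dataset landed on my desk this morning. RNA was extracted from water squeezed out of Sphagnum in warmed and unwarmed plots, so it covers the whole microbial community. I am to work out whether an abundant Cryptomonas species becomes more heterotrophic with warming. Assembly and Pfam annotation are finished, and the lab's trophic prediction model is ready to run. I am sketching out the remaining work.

Ordinarily I would extract the species with one database, classify it and bootstrap the reads, but that would leave the reference itself untested. Any genes it lacks would look unexpressed in every replicate, and I could get a very stable wrong answer. Good classifier accuracy on cultures wouldn't protect me either.

My main job is therefore to extract Cryptomonas twice, once with EukProt and once with PhyloDB, changing nothing else. Freshwater coverage may be poor, so I'll add missing transcriptomes and record any overlap, which makes agreement less persuasive. I'll start with best hits above 90% identity, though that threshold is unvalidated.

After selecting the model's features, filling gaps with zeros and applying its training scaler, I'll classify the sufficiently complete profiles and compare calls plot by plot.

Next I'll total KEGG pathway transcripts per million inside each bin. A move toward heterotrophy should fit the balance between photosynthetic and digestive expression. If it doesn't, or only one database shows it, I'll write "unresolved" and inspect the differing contigs. Even a consistent result remains a prediction until someone measures feeding.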